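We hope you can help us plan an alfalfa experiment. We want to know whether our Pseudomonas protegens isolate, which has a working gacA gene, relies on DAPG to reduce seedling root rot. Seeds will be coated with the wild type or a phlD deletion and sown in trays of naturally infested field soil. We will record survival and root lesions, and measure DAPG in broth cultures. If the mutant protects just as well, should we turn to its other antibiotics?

Your disease scores will reflect what the bacteria make in soil, whereas the broth assay reflects what they make alone. Deleting phlD stops phloroglucinol synthesis but leaves its conversion to DAPG in place, so equal protection cannot exclude DAPG.

In one strain lacking GacA, pea protection in pasteurized mix survives deleting phlD but weakens without phlA, possibly because the surroundings provide phloroglucinol. That pattern isn't established with GacA intact or in field soil, so check yours.

Above all, delete the later-acting phlA in frame in your isolate and sow all three treatments together. Also measure DAPG and pathogen inhibition for each on potato dextrose agar containing 50 µg/mL phloroglucinol, with solvent and bacteria-free phloroglucinol controls.

If only losing phlA weakens protection, and feeding rescues only the phlD mutant, suspect outside precursor. Follow up with phlA complementation, root colonization counts and soil measurements of both compounds. Weakening by both deletions points to internal synthesis. Turn to the other antibiotics if neither deletion matters, since your isolate's own DAPG is then probably dispensable in that soil.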